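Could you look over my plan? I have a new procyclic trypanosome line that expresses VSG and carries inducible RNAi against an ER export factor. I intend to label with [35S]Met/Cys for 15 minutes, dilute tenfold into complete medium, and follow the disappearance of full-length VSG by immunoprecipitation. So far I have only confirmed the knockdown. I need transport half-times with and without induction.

First establish that your pulse really ends. Some lines like yours keep incorporating label for up to 30 minutes after dilution, which hides early loss and makes transport look slow.

Run a pilot on induced and uninduced cells, with and without cycloheximide, sampling at 0, 5, 10, 20 and 30 minutes. Try 10–100 µg/mL final. Immunoprecipitate cells and medium, since surface VSG is cleaved and shed, and add the full-length and released signals.

If that sum stays flat without drug, your plan is fine. If it climbs, use the lowest dose that stops the climb in both cultures. Have the drug already in the warm chase medium, add nine volumes, mix, and chill the zero sample at once.

Chase three biological replicates for about four hours. Fit the remaining full-length fraction to F(t) = exp(−kt), and report ln(2)/k with a confidence interval. Blocking translation might itself affect trafficking, so also compare the later decay rates with and without drug.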